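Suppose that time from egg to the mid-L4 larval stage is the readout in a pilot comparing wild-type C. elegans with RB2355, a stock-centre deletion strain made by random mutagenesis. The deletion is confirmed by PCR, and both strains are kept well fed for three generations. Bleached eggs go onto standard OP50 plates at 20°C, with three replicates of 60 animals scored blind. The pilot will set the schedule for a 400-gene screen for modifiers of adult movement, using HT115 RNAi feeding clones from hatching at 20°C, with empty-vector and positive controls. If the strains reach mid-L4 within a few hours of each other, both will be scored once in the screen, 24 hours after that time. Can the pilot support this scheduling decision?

Your pilot should measure timing well under its own conditions. Three well-fed generations deal with recent starvation, bleaching gives both strains a comparable start, and three blind replicates of 60 should reveal a difference of more than a few hours. RB2355 may carry background mutations that PCR won't detect, but for scheduling you need only know how fast the strain develops, whichever mutation is responsible.

Individual RNAi clones may also alter development. No baseline pilot could settle that for 400 genes, and it belongs to the follow-up of hits.

The harder question is whether the baseline transfers, because the pilot uses OP50 and the screen uses HT115 from hatching. These bacteria are different diets, differing for example in the vitamin B12 status they produce, and they can change worm metabolism and developmental rate. An equal shift in both strains would merely move your scoring age. However, a mutant can respond to diet differently from wild type, and nothing you describe excludes that for either the deletion or its background. The strains could match on OP50 and separate on HT115.

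That would matter because you score only once, early in adulthood, when an age gap could alter movement across the whole screen. Your empty-vector controls would show a baseline movement difference, but could not tell you whether age caused it. Nor would normalising to them reliably remove it, since knockdown effects can themselves depend on age. The positive controls show only that RNAi works.

So the OP50 pilot cannot safely set this schedule. Run the same pilot on HT115 carrying the empty vector, using the screen's RNAi plates with the same antibiotic and induction conditions at 20°C. If the strains reach mid-L4 within a few hours of each other there, score both 24 hours after that time.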